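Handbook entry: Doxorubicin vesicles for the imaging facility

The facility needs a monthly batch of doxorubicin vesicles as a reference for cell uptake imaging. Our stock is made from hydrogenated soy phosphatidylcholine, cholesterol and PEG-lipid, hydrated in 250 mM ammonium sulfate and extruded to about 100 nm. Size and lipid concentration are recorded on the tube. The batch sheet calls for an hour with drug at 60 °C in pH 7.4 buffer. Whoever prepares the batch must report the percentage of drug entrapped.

Heating is a problem for Span 60/cholesterol/Solutol niosomes, which admit doxorubicin at room temperature and appear to lose their gradient when hot. This stock is made of a rigid, saturated phospholipid. It holds its gradient during warm loading and generally needs heat to admit drug efficiently, so follow the batch sheet as written.

1. Exchange the liposomes into HEPES-buffered saline, pH 7.4, on a desalting column shortly before use. Removing external ammonium sulfate establishes the gradient that drives uptake.
2. Measure out about 1 mg of doxorubicin per 10 mg of total lipid, allowing for dilution on the column, and dissolve it in saline. A large excess of drug would exhaust the gradient.
3. Combine drug and liposomes and hold them at 60 °C for one hour, protected from light. This is above the phospholipid's transition temperature, so uncharged drug crosses readily before being protonated and trapped inside.
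4. Cool the mixture to room temperature, which makes the membrane less permeable again. Reserve an aliquot to measure total drug.
5. Pass a known volume through a fresh size-exclusion column and collect the entire liposome fraction. A column is convenient because liposomes this small pellet poorly in a bench centrifuge.
6. Dissolve samples of that fraction and the reserved aliquot in acidified isopropanol. Read them near 480 nm against standards in the same solvent. Dissolving the vesicles removes scattering and frees the packed drug.
7. Correct both concentrations for all dilutions, including the column. Calculate entrapment (%) as 100 × liposomal drug/total drug, with both referring to the same starting volume.
8. Recheck the size to detect aggregation, then store the purified batch in the dark at 4 °C. Do not freeze it, because ice can rupture the membranes. Give the facility the entrapment, size and final drug concentration.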